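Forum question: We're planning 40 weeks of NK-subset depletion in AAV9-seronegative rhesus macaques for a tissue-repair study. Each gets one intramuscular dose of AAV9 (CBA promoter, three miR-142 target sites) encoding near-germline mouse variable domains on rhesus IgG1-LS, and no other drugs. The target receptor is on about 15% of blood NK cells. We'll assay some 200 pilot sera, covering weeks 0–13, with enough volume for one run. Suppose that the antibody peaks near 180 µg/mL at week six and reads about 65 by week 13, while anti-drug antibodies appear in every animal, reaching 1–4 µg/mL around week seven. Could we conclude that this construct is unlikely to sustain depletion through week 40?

I'll start with the decline. Going from 180 to 65 µg/mL in seven weeks is about 1.5 halvings, an apparent half-life near five weeks. Continuing that for another 27 weeks leaves roughly 1.3 µg/mL at week 40. But transduced muscle keeps producing antibody, and levels often fall from an early peak to a plateau. Two points cannot distinguish that from continuing loss.

How much antibody do I need? Assuming 500 NK cells per µL, the subset is 75,000 cells per mL. Even at 100,000 receptors each, that is about 12 pM, equivalent to 2 ng/mL of IgG. A hundredfold allowance for tissue cells still makes a small sink. Occupancy therefore depends mainly on affinity and tissue penetration. With nanomolar affinity, which is my guess, around 1 µg/mL could still deplete in blood, with tissues needing perhaps several times more. Continued exponential decline would be marginal, while a plateau at even a fifth of the week-13 level would probably be ample.

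Anti-drug antibodies in every animal sound worse, but 1–4 µg/mL could neutralise only a few percent of the antibody present around week seven. The assay may under-read them in drug excess, and they could accelerate clearance, so I can't treat that ratio as a ceiling on their effect. Still, a response that overwhelms expression usually drives levels toward undetectable within weeks, whereas 65 µg/mL remains six weeks after these titres were reached. Later escalation is possible, but these numbers don't demonstrate it.

The single run limits rechecking, although ordinary assay error of 20% is small beside a likely margin of tens-fold at week 13. More importantly, these sera measure neither depletion nor anything in the last two-thirds of the study.

So no, I couldn't conclude that the construct is unlikely to last. Late failure is a real but unestablished risk, and sustained depletion remains quite plausible. I'd keep the construct and follow the pilot animals longer, pairing antibody levels with subset counts using a non-competing stain.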